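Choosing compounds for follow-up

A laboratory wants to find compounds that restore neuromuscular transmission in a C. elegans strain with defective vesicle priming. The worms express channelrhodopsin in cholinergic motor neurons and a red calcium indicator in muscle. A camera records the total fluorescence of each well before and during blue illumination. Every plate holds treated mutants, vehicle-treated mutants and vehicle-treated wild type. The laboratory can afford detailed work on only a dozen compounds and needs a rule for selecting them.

A rescue screen needs a measurement that separates mutant from wild type, and peak ΔF/F₀ may fail to do so. Priming mutants can reach normal peaks despite nearly absent evoked currents, probably because their muscle is more excitable. Nor should an enlarged peak be expected. The defect emerges as an earlier decline under sustained stimulation, presumably as usable vesicles run out. Compounds should therefore be ranked on that decline.

1. Use about 1,000 animals per well and at least three independent replicates.
2. Record a baseline, then keep the blue light on for about 120 seconds. Pooled wild type peaks near 10% ΔF/F₀ within 20 seconds and falls over the next 100. Single animals run several times faster and are a poor guide to timing.
3. Subtract the blue-light offset, and confirm that worms raised without retinal give flat traces.
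4. Normalise each well to its own peak, using N(t) = ΔF(t)/ΔF(peak), where ΔF is the change from baseline.
5. Plot mutant minus wild-type N(t). Fatigue appears as negative values after roughly 20–25 seconds.
6. Define the index I as mean N(t) over 90–120 seconds. Adjust this window to where pilot controls separate best relative to their scatter, then fix it and measure the gap between them.
7. Calculate rescue as (I of treated mutant − I of vehicle mutant)/(I of vehicle wild type − I of vehicle mutant). Zero means no rescue, and one means a wild-type score.
8. Select compounds that reproducibly move toward wild type beyond vehicle scatter, for example by three standard deviations.
9. Inspect peak height and time to peak for each hit, because weak or delayed responses can look sustained after normalisation.

The index and hit rule are untested, so validate them on fresh control plates before screening. Trace shape does not establish mechanism, and the chosen compounds still need confirmation by electrophysiology.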